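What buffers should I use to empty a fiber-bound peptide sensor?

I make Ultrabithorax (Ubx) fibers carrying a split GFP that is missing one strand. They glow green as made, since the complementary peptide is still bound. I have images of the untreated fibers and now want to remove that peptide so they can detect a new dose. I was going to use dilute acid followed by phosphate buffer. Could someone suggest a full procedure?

Low-salt acid is the natural choice because charge repulsion should push the peptide out, but it can leave fibers permanently dark. On neutralization, negative residues around the empty pocket seem to bind the positive Ubx and block the site. GFP's small net charge conceals this local attraction.

What matters most is having 1.0–1.25 M NaCl during both stripping and refolding. At 0.5 M, expect little rebinding, and at 1.5 M, expect background to swamp the response. Detergent cannot replace the salt.

If you can, make fibers 10–20 µm thick from 10% fusion and 90% plain Ubx, which limits retained peptide and fluorescent oligomers. Then soak them for 10 minutes in each of these baths, all containing 50 mM Tris and 50 mM NaH2PO4.

1. Strip at pH 2.0 with 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
2. Wash at pH 8.75 with 0.3 M NaCl. The drop in salt is intentional.
3. Wash at pH 7.5 with 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole. The CHAPS helps clear SDS.
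4. Repeat bath 3 with 20 mM imidazole.

Incubate overnight at 25°C with 120 µM peptide in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0, alongside controls without peptide. Normalize green fluorescence to diameter and Ubx's blue dityrosine fluorescence, and then to untreated fibers.

If both groups are dark, suspect blocked pockets or failed refolding and raise the salt. If both glow, reduce salt, diameter or fusion content.

The mechanism is inferred, and the numbers rest on one sensor with few replicates. For your construct, try 0.5–1.5 M NaCl in 0.25 M steps and keep the best ratio of signal with peptide to signal without it. Check repeated use and detection limits separately.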